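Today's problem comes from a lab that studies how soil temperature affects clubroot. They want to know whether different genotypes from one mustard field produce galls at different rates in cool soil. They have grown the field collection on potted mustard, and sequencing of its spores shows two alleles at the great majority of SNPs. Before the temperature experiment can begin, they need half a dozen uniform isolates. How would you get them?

You probably said one spore per plant, but most of those plants would never form galls. Now imagine using every spore in one root cell. You might expect the mixture to come along, yet the isolate is usually nearly pure, and infection succeeds most of the time. We think one genotype dominates each cell.

This is untested in mustard, so move the population onto susceptible canola for about five weeks at 20°C. Chop mature galls before they decay. Shake them gently in protoplast buffer with 1% cellulase and 0.5% pectolyase for 90 minutes, in the dark at room temperature. Find an intact cell with no dividing walls, and wash off every visible outside spore. Vortex it gently with small beads in 100 µL of water for about 12 minutes, inoculate three six-day-old susceptible seedlings, and allow five weeks.

Then check each isolate, because some remain mixed. Sequence it alongside the parent to at least 40×, using a depth cutoff of 10 and a minor-allele cutoff of 5% for both. If about 1% or less of called SNPs are mixed, it can go into your experiment.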